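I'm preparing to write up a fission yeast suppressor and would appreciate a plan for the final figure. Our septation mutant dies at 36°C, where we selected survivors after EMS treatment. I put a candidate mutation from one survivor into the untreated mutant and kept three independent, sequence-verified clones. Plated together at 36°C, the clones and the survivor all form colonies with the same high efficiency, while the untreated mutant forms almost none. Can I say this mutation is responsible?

Yes, you can say that it is sufficient for the rescue. Reconstruction can mislead when a survivor depended on extra mutations, leaving the clean strain nearly dead under the selection conditions. That calls for testing at slightly lower temperatures. Your clones already equal the survivor at 36°C, so go ahead with the ordinary comparison there.

1. Show the untreated mutant, the survivor and each of the three clones separately. Agreement among independent clones argues against an incidental change during editing.
2. Calculate plating efficiency as colonies divided by cells plated. Plot independent cultures as individual points, with means and confidence intervals.
3. State the measured plate temperature, the growth phase at plating and the incubation time.
4. If you can, add calcofluor images to show whether septation itself recovers.

To claim that the mutation is also necessary in the survivor, restore the original base there and check that rescue disappears. Putting the mutation into wild type will tell you whether it has a cost of its own. Word your conclusion for the temperature you tested.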